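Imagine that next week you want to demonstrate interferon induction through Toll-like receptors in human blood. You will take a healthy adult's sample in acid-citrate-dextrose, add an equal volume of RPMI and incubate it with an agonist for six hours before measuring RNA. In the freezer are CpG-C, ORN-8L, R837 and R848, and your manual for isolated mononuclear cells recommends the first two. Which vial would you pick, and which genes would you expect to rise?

Most of you will follow the manual, and in isolated mononuclear cells you would be right. Those two oligonucleotides induce interferon there. Put them into this citrated blood for six hours, though, and you get mainly inflammatory genes of the IL-1/NF-κB program, with no evident interferon signature. Predicting from the isolated cells gives you the wrong dominant response.

The small molecules R837 and R848 do induce interferon genes in this blood. R848 brings inflammation as well, and neither tells you about receptor 9, the target of CpG-C.

Now, the oligonucleotide result isn't uniform across laboratories, so check it at your own bench. Take two or three healthy donors and set up blood beside their own mononuclear cells. Try three doses of each oligonucleotide, with medium alone as baseline and R848 as the positive control. Measure IFIT1 and MX1 for interferon and, separately, IL1B for inflammation, calling a twofold rise positive. Let an oligonucleotide into your demonstration only if it raises the interferon genes in blood.

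If all you want next week is interferon, pick R837 or R848.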